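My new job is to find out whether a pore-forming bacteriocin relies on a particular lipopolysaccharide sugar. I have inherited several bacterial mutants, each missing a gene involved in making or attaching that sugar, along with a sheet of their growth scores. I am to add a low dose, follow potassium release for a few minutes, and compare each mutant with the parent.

These traces arise when bacteriocin finds enough receptor and opens pores. Deleting the transferase prevents sugar attachment, but deleting a precursor supplier may leave enough receptor for a low dose. With colicin N, ΔgalU responds almost normally while ΔwaaG stays flat, although both are partly sensitive by growth. I will therefore choose transferase deletions acting at or before my sugar, and accept them as negative controls only if treated and untreated traces match at my dose and duration. Not every supplier need leak, so I will examine any responder's LPS.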